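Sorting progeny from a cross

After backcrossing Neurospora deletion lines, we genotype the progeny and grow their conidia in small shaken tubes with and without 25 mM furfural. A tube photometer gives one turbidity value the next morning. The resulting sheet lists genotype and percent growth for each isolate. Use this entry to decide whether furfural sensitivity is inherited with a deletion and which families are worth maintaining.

Sorting on that sheet alone could write off a deletion that really causes sensitivity. Carriers can match their siblings in overnight liquid culture and still spread poorly on furfural agar.

1. Assay all families both ways before discarding any. Few examples of this mismatch are known, so only your own comparison will show its extent.

2. Choose moderate and strong doses for each format from a wild-type series of 0, 15, 30 and 60 mM, because one dose can hide a difference.

3. Inoculate agar equally in independent triplicates, including wild type and furfural-free controls. Track radii for several days, fitting rates after the initial stall so that waiting is not mistaken for slow extension.

4. Divide each isolate's treated/untreated rate ratio by the wild-type ratio to remove general vigor. Sensitive isolates fall below one.

5. Follow liquid growth every 15 minutes in microplates, and count germination at four and six hours. One morning reading cannot distinguish late starters from slow growers.

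6. Maintain families with any repeatable sensitivity outside wild-type variation. Complement in the revealing format to exclude linked mutations.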